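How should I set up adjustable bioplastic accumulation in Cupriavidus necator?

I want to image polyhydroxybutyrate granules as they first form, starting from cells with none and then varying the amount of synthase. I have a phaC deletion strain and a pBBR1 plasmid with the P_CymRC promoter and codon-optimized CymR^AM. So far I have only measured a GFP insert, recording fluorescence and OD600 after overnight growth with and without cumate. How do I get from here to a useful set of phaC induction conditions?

Most people would drop phaC into that plasmid and try smaller cumate doses. But no dose adjustment removes synthase made before induction. The two substitutions in CymR^AM, S110G and A171V, increase that background on pBBR1 and leave a narrower span of useful concentrations. They lie outside the DNA-binding domain, yet still impair repression.

The most useful change is to mutate glycine 110 back to serine and valine 171 back to alanine. Do both, since either substitution alone adds leak. Retain P_CymRC and the codon-optimized cassette, because this hybrid tends to be tighter than even the canonical circuit.

That ranking comes from one backbone in E. coli and Burkholderia, so validate it in your organism:

1. Check whether your strain consumes cumate, which would make the dose drift during imaging.

2. Put GFP under the hybrid, evolved and canonical circuits on identical backbones. Should the hybrid disappoint, exchange the residues both ways between the native and optimized genes to distinguish the protein's contribution from those of codons and promoter.

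3. Test solvent alone and a series from a few micromolar to roughly 200 µM. That is an E. coli range, so continue upward until output levels off. Compute (fluorescence − blank fluorescence)/(OD600 − blank OD600), and consider the floor, ceiling and width of the response separately.

4. Insert phaC and look for uninduced synthase on a western blot. Then measure polymer in uninduced cells against the deletion strain without phaC. This is the deciding check, because undetectable amounts of enzyme can build up product. If granules appear too early, try single-copy integration and measure again.

5. Include an insert-free circuit and a backbone with no circuit, both with and without cumate. CymR alone can shift a host's proteome, and you do not want to attribute that to granule formation.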